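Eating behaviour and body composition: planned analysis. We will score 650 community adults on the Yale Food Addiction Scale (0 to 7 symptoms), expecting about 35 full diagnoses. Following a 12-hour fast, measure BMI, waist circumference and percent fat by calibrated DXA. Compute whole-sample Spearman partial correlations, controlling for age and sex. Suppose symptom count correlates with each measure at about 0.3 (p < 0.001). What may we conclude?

The first thing I'd check is whether your 35 diagnosed participants could be producing a correlation that only looks population-wide. A small, extreme cluster can do that to a Pearson coefficient, but ranking limits its leverage. They make up about 5% of your sample. Even if they held the very highest ranks for both symptoms and adiposity, with no relationship among the other 615, the Spearman coefficient would be only roughly 0.15 to 0.2, allowing for tied scores. Realistically, their body measurements will overlap with everyone else's and they will contribute less. They could strengthen a correlation of 0.3, but are very unlikely to account for it. Rerunning without them should give a somewhat smaller, still positive value.

The other risk is reading too much into the direction. Addictive-like eating could promote fat gain, but heavier people may also diet more and so endorse items such as repeated failure to cut down. Depression or medication could influence both. Those routes could plausibly explain a meaningful share of a correlation this size, and adjusting for age and sex doesn't remove them. They limit the causal interpretation while leaving the association itself intact.

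You may conclude that, in this community sample, more food addiction symptoms are moderately associated with higher BMI, larger waist and higher percent fat, independently of age and sex. The rough 95% interval is 0.23 to 0.37, and the estimate corresponds to about 9% of the adjusted rank variance. DXA shows that the relationship involves fat itself, although the three measures overlap too much to count as independent confirmations. The association very probably extends below the diagnostic threshold, but you can't say from this design that food addiction causes obesity.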